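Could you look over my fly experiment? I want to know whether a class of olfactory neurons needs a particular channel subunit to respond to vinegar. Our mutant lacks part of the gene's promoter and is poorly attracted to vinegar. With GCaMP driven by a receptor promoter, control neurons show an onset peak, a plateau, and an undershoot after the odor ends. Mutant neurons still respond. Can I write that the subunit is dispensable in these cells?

Writing that now could label a channel-dependent signal as independent. A promoter deletion can impair attraction while leaving some channel function in these neurons.

Cross the same driver and sensor into a sequence-confirmed null, and image it alongside your mutant and controls. Check resting brightness first, since losing signaling can weaken a sensor's promoter. That happens with gcy-8 in tax-2 null worms, though I don't know whether it will with your driver. Keep and genotype dim flies, lengthen exposures if necessary, and record controls at matching settings.

Next, set separate windows for the peak, plateau and undershoot using control traces. Calculate (F − F0)/F0 for each, with F as the window mean and F0 as pre-odor fluorescence. An overall maximum could conceal a missing plateau. Call a phase absent only if a normal-sized one would clear the noise.

Let the null decide requirement, and trust shared defects most. Anything surviving in the null suggests another pathway. If the alleles disagree, rescue in these neurons will help you investigate why.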